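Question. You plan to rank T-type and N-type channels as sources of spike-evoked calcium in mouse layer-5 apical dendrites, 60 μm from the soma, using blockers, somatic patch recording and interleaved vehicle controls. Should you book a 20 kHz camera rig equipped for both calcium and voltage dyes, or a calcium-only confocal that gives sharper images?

Model answer. Rundown might imitate block, but the vehicle controls would expose it.

The ranking equates what an inhibitor removes with what its target supplies, which fails whenever another contributing process changes too. In amyloid research, an inhibitor of cluster formation on fibrils also neutralises clusters made in solution, so fibrils get undue credit.

Here every channel depends on the spike, which blockers can reshape. ML218 plus NNC 55-0396 can shrink it, so a calcium loss of about 35% probably overstates T-type influx. N-type block can widen it by depriving BK potassium channels of activation, raising calcium and concealing a real source.

Laboratories disagree, so book the camera and check. For each blocker, compare spike height and width at the imaging site in eight to ten cells, since somatic stability guarantees nothing there. Shrinkage leaves the share unresolved. If calcium rises or the spike widens early, apply 1 μM iberiotoxin to block BK, then retest against that baseline.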